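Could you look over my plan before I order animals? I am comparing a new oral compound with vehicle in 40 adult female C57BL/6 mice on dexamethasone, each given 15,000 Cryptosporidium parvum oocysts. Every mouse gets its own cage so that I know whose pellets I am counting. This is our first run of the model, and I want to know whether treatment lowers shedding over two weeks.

One mouse per cage is the detail I would change. Living alone can weaken this infection: perhaps only six in ten controls will shed, with counts severalfold to tens of times lower, leaving your compound little to reduce. House them in fours, where nearly all should shed, and randomize five cages to each arm. Mark the mice and collect pellets during ten minutes alone in a clean beaker. Analyze cage means. The size of the housing effect is uncertain, so pilot your controls and add cages if power falls short.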